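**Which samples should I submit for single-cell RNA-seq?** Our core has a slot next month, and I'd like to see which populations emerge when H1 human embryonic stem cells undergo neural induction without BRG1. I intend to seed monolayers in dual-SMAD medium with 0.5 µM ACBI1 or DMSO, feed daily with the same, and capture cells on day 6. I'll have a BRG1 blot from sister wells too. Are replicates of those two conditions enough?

**Best answer.** The clusters in a day 6 dataset reflect fate decisions made days earlier. In this system, the shift toward neural crest and dorsal identity depends on BRG1 depletion during a window that straddles the beginning of induction. With a first dose at seeding, you would miss the crest population and the rise in PAX3 and MSX1, even with a convincing blot. Deeper sequencing cannot recover cells that never formed.

Two conditions are fine, provided you move both forward by a day. Put 0.5 µM ACBI1 or DMSO into TeSR-E8 24 hours before seeding, then maintain treatment at seeding and every feed until capture. Describe the treatment as starting before induction, since this design does not show that BRG1 acts only after the cue.

Crest should make up around a tenth of the treated culture, so capturing 5,000 cells would give you something like 500. On capture day, stain a sister well for NGFR, SOX2 and PAX6 together and count cells positive for NGFR alone. Submit the pretreated cultures unsorted, alongside their matched DMSO controls.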